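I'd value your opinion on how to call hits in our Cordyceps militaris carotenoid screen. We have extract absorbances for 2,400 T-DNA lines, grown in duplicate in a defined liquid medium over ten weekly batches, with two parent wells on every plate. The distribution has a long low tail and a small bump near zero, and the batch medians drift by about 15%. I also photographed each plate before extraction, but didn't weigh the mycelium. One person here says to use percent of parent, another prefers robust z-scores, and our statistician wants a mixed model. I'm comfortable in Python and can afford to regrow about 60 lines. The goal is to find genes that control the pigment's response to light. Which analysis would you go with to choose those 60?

I'd use robust z-scores on log absorbance, centered by plate, and let the photographs decide which low lines deserve a place. Percent of parent passes the noise of just two wells into every score. A mixed model is better if duplicates sit on different plates or plates hold few lines, but will probably pick much the same strong hits.

Subtract blanks, floor values at the detection limit and take logs. Subtract each plate's median, then divide by 1.4826 times the median absolute deviation of those residuals across the batch, leaving the near-zero group out of both estimates. This handles the drift, provided lines weren't plated by phenotype. Rank on the duplicate mean, require both wells to agree, and check for edge effects.

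The larger problem is that low absorbance can simply mean little mycelium. Score growth in the photographs, blind to absorbance, on a simple scale from zero to three. The bump near zero probably mixes failed cultures with true albinos, and much of the tail may be slow growers. I'd choose about 20 well-grown white lines, 30 that are pale for their growth and 10 high producers, which could have lost a repressor.

Lines that grew poorly in both wells may include auxotrophs, which your defined medium would concentrate among the lowest scores. They can survive even minimal-medium selection, possibly fed by untransformed hyphae and Agrobacterium. Before giving a sparse line a place, purify it from a single spore on rich agar, check it is free of bacteria, and spot washed spores on rich and defined agar, including the parent. If it grows well only on rich agar, add amino acids, vitamins and nucleobases to the defined medium, and set it aside if growth and pigment both return.

None of these analyses can identify a light response from one lighting condition, so build that into the regrowth. Grow all 60 and the parent in light and darkness, in triplicate at matched temperature, harvesting the dark set under dim red light. Freeze-dry and weigh the mycelium before extraction. Here your statistician's model earns its place: fit log pigment per dry mass with line, light and their interaction, plus a random plate effect. If 360 cultures is too many, drop to duplicates before sacrificing the dark set.

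Prioritize lines with weakened induction or pigment in darkness. Complete albinos could be blocked in either synthesis or signaling, so check whether other light responses, such as conidiation or photolyase transcript induction, are also lost.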